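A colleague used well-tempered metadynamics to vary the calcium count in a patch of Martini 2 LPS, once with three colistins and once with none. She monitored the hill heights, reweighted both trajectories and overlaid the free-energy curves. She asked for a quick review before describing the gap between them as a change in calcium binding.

Check mobility before making that claim. Calcium loss can freeze this model's sugars, ions and water, and colistin triggers it at milder depletion, potentially flipping the comparison. Shrinking hills cannot exclude this. Select continuous, equally long stretches at each calcium level, and make time-averaged density maps of calcium, LPS core and headgroup water. Calculate phosphate root mean square fluctuations too. Spotty water and reduced motion relative to unbiased, peptide-free LPS signal freezing. As a precaution, compare only levels where both systems stay mobile. Without any, the binding question remains open.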